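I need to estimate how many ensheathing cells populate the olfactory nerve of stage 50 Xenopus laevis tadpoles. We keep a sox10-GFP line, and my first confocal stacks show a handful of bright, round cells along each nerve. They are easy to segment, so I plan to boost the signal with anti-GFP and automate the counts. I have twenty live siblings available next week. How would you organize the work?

Base your count on vimentin staining. In this nerve, sox10-GFP labels only a few round, mostly superficial cells of unknown identity, even after anti-GFP enhancement. Vimentin reveals the fusiform cells that wrap the axon bundles, and you should expect roughly 300 per nerve. Automating the GFP count would give you a severe underestimate.

1. About three days before fixation, electroporate fluorescent dextran into the siblings' noses to label the axons.
2. Fix for one hour and cut 300 µm horizontal slices. Incubate in vimentin antibody at 1:250 for two nights at 4°C, then apply a fluorescent secondary antibody and a nuclear stain.
3. Image the entire thickness of each nerve. Reslice at anterior, middle, and posterior levels, and confirm that vimentin-positive processes enclose axon-filled spaces.
4. Count nuclei belonging to fusiform, bipolar, vimentin-positive cells at all depths. Call these putative ensheathing cells, since fibroblasts may also stain, and exclude the bulb, where radial glia do.
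5. Identify the neighbors by marker, shape, depth, and abundance together. Fibronectin shows a few dozen flat putative fibroblasts encasing the whole nerve. In mpeg1-GFP animals, expect a handful of rounded surface macrophages that look much like your green cells.
6. If you need complete outlines, electroporate single cells with dextran, because vimentin shows only the cytoskeleton. Expect deeper bipolar cells and superficial sheet-like cells whose identity is unconfirmed.
7. Report your original population separately as "sox10-GFP-positive cells," with an overview, close-ups, and cross-sections. They might be precursors, or the transgene might not track endogenous Sox10.

The expected counts rest on little material, the reporter pattern comes from one line, and other labs' results are mixed. Stain your first few siblings for both GFP and vimentin, and count each population before committing the rest.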